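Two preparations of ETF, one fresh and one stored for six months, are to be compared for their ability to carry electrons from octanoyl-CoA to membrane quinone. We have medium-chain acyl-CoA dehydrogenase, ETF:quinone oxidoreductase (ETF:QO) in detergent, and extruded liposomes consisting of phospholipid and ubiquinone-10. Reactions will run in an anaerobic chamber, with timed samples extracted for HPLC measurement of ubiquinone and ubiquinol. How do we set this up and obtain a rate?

Each octanoyl-CoA oxidised releases two electrons, which ETF and ETF:QO deliver to one ubiquinone. With calibrated HPLC amounts, the reduced fraction is f = ubiquinol / (ubiquinol + ubiquinone). Hence:

Transfer rate = total quinone concentration × initial slope of f against time.

Proton retention would enter this reasoning if the product were ATP. Then ETF:QO should be incorporated before detergent removal, because adding roughly 0.5 µM or more to finished vesicles can spoil coupling. These liposomes, however, contain only lipid and quinone. They have no pump or synthase, and ubiquinol formation requires no gradient. Ordinary direct addition is therefore appropriate.

Mix ETF:QO with the deoxygenated liposomes and allow a few minutes for spontaneous binding. Divide the mixture so that both ETF preparations meet identical membranes and detergent. Add excess dehydrogenase and equal, limiting amounts of ETF, then start with octanoyl-CoA. Quench and extract early samples, protecting them from air. Subtract the rate without ETF, and confirm that doubling ETF doubles the corrected rate. The stored-to-fresh ratio of rates then gives the relative activity remaining.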